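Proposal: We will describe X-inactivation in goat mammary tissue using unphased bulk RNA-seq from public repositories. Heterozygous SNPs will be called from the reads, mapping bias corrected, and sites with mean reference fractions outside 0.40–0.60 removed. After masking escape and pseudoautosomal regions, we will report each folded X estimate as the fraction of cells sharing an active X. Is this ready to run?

Review: Most readers would ask about preference for the reference allele, which your correction and site filter already address. My concern is that a measured quantity is being renamed as one of its possible causes. When a second cause varies between samples, those with more of it score too highly. People comparing DNA vectors meet this when a brighter reporter gives more positive cells, probably by making weak expression visible, and they infer better delivery.

A small share of public goat samples have lopsided allele counts on autosomes as well, even after filters like yours. Pooling, contamination and chimerism are plausible, though unproven. You would record those goats as skewed and overstate the variation among animals.

Please add one step before running, since a narrow, chromosome-wide X estimate does not itself demonstrate skew. Take the two autosomes most similar in length to the X and repeat variant calling, filtering and fitting for every sample, changing no thresholds. Exclude samples with either folded estimate at or above 0.60, and report cell fractions only for the rest.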